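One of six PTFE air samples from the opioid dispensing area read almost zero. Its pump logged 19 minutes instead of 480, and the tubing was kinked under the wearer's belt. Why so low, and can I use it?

It read so low because it sampled almost no air. The kink most likely blocked the flow, and the pump shut down on a flow fault. Nineteen minutes is only 4% of the planned run, so at 2 L/min, for example, you collected at most 38 L instead of 960 L.

You can't use it as a shift exposure or as evidence that exposure was low. Even corrected to 19 minutes, the volume is uncertain and the rest of the day is missing. Report it as void, with the reason, and leave it out of your statistics. The other five stand if their run times and post-sampling flows are acceptable, usually within 5% of the starting flow. If you're measuring trace heroin or fentanyl, though, ask the lab whether recovery was checked with a full shift's air drawn through spiked filters. PTFE can lose some of these drugs during sampling, though not enough to explain a near zero, and silanized glass fibre retains them better.

Before repeating it, check the pump's fault log and run it with a spare cassette and straight tubing. If it holds its flow, the kink explains the failure. If it stops again, check the battery and swap the pump.

Resample the same person on a comparable shift, with a field blank, especially if nobody else covered their tasks. Use thick-walled tubing routed over the shoulder and clipped outside the belt, and have them sit and bend to check for pinching. Look at the pump after 15 to 30 minutes and every couple of hours, keeping a spare cassette ready so you can restart early.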